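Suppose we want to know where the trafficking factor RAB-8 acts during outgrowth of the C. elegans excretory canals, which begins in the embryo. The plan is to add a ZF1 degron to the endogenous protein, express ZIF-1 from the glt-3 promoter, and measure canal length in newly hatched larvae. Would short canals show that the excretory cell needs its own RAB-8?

The usual approach treats glt-3 as exclusive to the excretory cell, but existing glt-3 reporters are also expressed in other embryonic tissues, as are those for pgp-12. Short canals could therefore reflect degradation in another tissue.

Begin by imaging whole embryos throughout outgrowth, using a reporter with the same promoter fragment and copy number as the ZIF-1 construct. If other cells express it, change drivers. A workable choice is the 785 bp upstream of the T28H11.8 start codon, whose reporter is detectable only in the excretory cell in embryos and larvae. It is active by the threefold stage. Depletion might come too late or leave some protein, so a lumen that still starts to form does not exclude a role in initiation.

The degron needs its own control, because endogenous ZIF-1 destroys tagged proteins in early embryonic somatic cells. Compare hatching and canals in tag-only and untagged animals, and retest any defect in zif-1(gk117), which prevents that early loss.

For RAB-8, build the T28H11.8 driver, confirm its pattern, and score canals alongside tag-only and driver-only controls.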